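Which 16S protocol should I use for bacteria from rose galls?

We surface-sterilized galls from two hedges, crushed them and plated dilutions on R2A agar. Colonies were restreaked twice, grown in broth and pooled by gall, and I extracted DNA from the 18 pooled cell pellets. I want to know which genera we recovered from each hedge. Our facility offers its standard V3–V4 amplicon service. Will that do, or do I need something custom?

Best answer: The standard service will do.

Gall projects need special handling when the DNA is extracted from the tissue itself. Chloroplasts and mitochondria carry rRNA genes that general bacterial primers also amplify, and these can take nearly all the reads. In that case, you would pilot chloroplast-discriminating V5–V7 primers with size selection, and add host-matched blocking oligos with 3′ C3 spacers if plant reads stayed high. Labs have mixed success with those measures, so anyone extracting tissue has to check them on their own material.

Your DNA, however, came from colonies that were restreaked twice and grown in broth. The rose DNA was left behind along the way, so a blocker would have nothing to block.

Submit all 18 pools for the same V3–V4 protocol, together with an extraction blank. Quality-filter and classify the reads, confirm that the rarefaction curves flatten, and compare the hedges' genus lists at equal depth. Describe the result as the bacteria you cultured, since many gall residents may not grow on R2A.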